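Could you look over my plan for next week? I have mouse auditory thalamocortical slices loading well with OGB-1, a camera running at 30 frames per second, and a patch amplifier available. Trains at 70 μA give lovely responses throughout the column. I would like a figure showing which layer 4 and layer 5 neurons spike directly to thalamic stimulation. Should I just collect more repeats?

Change the conditions first. Column-wide responses suggest UP states, and repeats would only give you a cleaner picture of those network bursts. Please resist backing off the stimulus to escape them. They frequently arise before short-latency spikes do, so you would be left with a few erratic cells.

Start with a field electrode in layer 5 and work upward through the currents while patching likely targets. Support for that ordering is modest, and if you find secure, pulse-locked spikes far below burst threshold, your present bath may do.

Otherwise, settle on a current that sets off UP states on back-to-back trials, probably 50–100 μA. Keep it there while washing in high-divalent ACSF, made with about 4 mM CaCl₂, 4.2 mM MgCl₂ and no sulfate or phosphate. You need to see two things before proceeding: the UP states stop, and the early field potential stays as it was. Build your figure from nine or more trials in that solution, then check that washout restores the bursts.

Expect a much sparser map, with some real targets hidden by the higher spike threshold. Patch several responders to check their timing before calling them monosynaptic.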